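Fly larvae with silenced neurons may follow a pheromone only slightly less than controls do, suggesting that little has been lost. But the controls express an inactive version of the silencing protein, which can itself weaken attraction, possibly through toxicity. Any baseline that is already impaired makes a deficit look smaller.

**Worked case**

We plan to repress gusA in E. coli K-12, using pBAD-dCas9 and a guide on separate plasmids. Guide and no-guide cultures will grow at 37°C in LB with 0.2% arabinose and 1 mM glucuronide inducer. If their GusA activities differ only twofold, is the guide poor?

The no-guide cells, like the control larvae, receive something that may reduce the response unaided. In BL21(DE3), this arabinose dose holds GusA low, probably through catabolite repression. If K-12 behaves similarly, both readings could lie near background, and an excellent guide might be discarded.

Judge the guide first without arabinose. Uninduced pBAD can supply enough dCas9 for roughly 100-fold repression from a single p15A plasmid, though two plasmids may behave differently. Check that glucuronide strongly raises no-guide activity, and that a few promising guides reverse the rise. If so, leave the sugar out for good. If none does, increase arabinose from very low doses, rejecting any that depress the control.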